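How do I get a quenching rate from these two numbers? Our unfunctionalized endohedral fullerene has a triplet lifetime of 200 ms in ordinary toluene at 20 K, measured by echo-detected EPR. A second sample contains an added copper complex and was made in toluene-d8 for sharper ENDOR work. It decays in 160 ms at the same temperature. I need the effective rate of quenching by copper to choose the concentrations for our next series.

Most people would subtract the rates directly: 6.25 − 5.00 = 1.25 s⁻¹. That could be only half the answer, because your reference is in a different glass.

Decay rates add, and the matrix supplies one of them. Deuterating the solvent can remove roughly 1 s⁻¹ even when the chromophore has no hydrogens, which is as large as the rate you want. For planning, multiply your reference lifetime by 1.3 to 1.4. A reference of 260 to 280 ms would put quenching near 2.5 s⁻¹.

Evidence for that factor is thin, so measure a copper-free sample in toluene-d8, degassed and frozen identically, at 20 K. Flash at 0.5 Hz and record the echo at delays out to at least 1.4 s. Fit the slow absorptive tail separately from the early loss of polarization. The tail gives the lifetime provided spin–lattice relaxation is much faster. Confirm that 0.25 Hz gives the same lifetime and signal per shot.

Then calculate k_q = 1/τ_with copper − 1/τ_without copper, using only lifetimes from deuterated glass.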